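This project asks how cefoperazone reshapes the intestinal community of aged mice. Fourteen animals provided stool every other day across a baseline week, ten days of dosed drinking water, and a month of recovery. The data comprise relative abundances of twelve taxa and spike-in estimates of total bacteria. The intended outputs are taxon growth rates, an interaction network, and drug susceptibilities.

Reporting will depend on the variance of totals after division by their overall mean. At roughly 1 or above, log-ratio Lotka-Volterra growth rates will receive no biological interpretation, because they can become wholly inconsistent with absolute estimates, despite load entering only through interactions. We will then emphasize susceptibilities, which are most robust, followed by the network, which is fairly robust. Because this cutoff has little supporting evidence, we will verify it by ridge-fitting both relative and absolute data, expressing both against one reference taxon, and correlating each output separately.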